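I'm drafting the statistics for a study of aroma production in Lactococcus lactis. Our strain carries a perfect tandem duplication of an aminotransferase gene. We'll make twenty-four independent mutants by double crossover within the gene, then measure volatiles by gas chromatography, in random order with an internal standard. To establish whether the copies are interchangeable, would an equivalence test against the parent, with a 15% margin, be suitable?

Instrument drift would be most reviewers' first question, and your randomisation and internal standard answer it. I would look at the label "mutant", which covers two distinct events. A statistical test speaks only for the kinds of subject that enter it, and making subjects independently doesn't ensure that every kind is present.

If all twenty-four crossovers occur in a copy that adds little aroma, the group will pass your equivalence test comfortably. You would call the genes interchangeable, although the other might account for nearly all the product.

Such a sample is less far-fetched than coin tossing suggests. Disruptions of identical tandem genes can be recovered almost exclusively in one copy, and the phenotype may belong to the other. Evidence is limited to one site in pneumococcus and offers no explanation, so only genotyping will tell you about Lactococcus.

Write insertion position into the analysis as a required variable. Determine it for each clone with two PCRs sharing a primer beyond the insertion, one anchored outside the duplication and one across its junction, and exclude clones that have lost the repeat. Test each class against the parent separately, and claim redundancy only if both pass. State in advance that an empty class means no verdict on that copy. As the fallback, specify promoterless, native-promoter and junction-plus-promoter reporters, with growth checks, and describe any difference between them as indirect evidence.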